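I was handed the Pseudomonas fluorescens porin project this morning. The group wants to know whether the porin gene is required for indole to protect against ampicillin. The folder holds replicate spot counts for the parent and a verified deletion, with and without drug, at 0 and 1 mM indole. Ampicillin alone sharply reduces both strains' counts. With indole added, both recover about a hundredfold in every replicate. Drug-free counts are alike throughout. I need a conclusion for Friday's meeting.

A mutation can change which indole concentration protects, so a negative result at one dose cannot establish that a gene is required. That would matter if this deletion had failed to respond, and I would then test lower and higher doses. But it already responds reproducibly at 1 mM, and no further concentration could undo that observation.

I'll do the ordinary comparison, dividing each count on ampicillin by its matching drug-free count and comparing those fractions with and without indole. On Friday I'll report that the gene is not required for protection under these conditions. I don't need more plates.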